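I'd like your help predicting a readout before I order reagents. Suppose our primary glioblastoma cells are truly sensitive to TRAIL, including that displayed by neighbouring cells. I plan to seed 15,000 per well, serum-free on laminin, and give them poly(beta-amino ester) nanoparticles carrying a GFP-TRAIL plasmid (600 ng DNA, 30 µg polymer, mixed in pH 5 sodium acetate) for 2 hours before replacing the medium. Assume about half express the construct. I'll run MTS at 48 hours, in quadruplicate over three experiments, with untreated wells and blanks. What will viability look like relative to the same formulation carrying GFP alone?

Let's start with who can reach whom. Assuming a 96-well plate, we have 15,000 cells on 0.32 cm², so their centres are roughly 45 µm apart. That is comparable to the span of a glioblastoma cell spread on laminin, so many will touch. With half expressing TRAIL and three or four contacts each, a non-expressing cell has roughly a 90% chance of touching a producer. Killing can therefore extend beyond the transfected half.

Could the carrier protect them? We add 30 µg of polymer to roughly 120 µL, or about 250 µg/mL, but remove the free material after 2 hours. What remains hydrolyses over hours, while TRAIL builds up over roughly 6 to 24 hours and keeps being made. To hide sensitivity, the polymer would have to block most death signalling long after its own peak, and we have no good reason to expect that. Some toxicity is more plausible, but the GFP control shares it. It also shares the acetate, probably a few millimolar after dilution, which the medium should buffer.

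Next we check the clock. Once death receptors engage, apoptosis takes several hours, leaving a day or more for MTS activity to disappear. Producers may die and cut off the supply, which could spare isolated neighbours, but they can signal while they are alive. Survivors will probably double only about once, as will controls, and roughly 15,000 to 30,000 cells normally sit within the useful MTS range with a short incubation.

So we should expect viability clearly below the GFP-only formulation. Killing only the expressing half would leave about 50%, and neighbour killing should take us lower, to roughly 20 to 50% of the GFP control at 48 hours. We can order the reagents as planned, normalise to GFP alone, and use the untreated wells to measure the formulation's own toxicity.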